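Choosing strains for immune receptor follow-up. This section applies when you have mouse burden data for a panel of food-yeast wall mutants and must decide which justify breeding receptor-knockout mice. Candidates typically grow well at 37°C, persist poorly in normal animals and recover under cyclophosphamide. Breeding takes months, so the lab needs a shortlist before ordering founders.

Screen candidates for heat sensitivity before committing to any breeding.

1. Compare mutant and parent growth rates at 36, 37, 38 and 39°C, because passing at 37°C can conceal failure near a mouse's nightly 38°C peak.
2. Take day and night core readings with and without cyclophosphamide, because cooling of about 1°C could mimic immune rescue.
3. Shortlist strains whose relative growth and viability hold across those readings. Advance others if rescue survives warming treated mice to control temperatures, because evidence for thermal rescue is slim and immunity may still contribute.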